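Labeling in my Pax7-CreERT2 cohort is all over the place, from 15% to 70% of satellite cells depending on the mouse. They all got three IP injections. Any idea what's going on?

My best bet is uneven tamoxifen exposure. Three injections can leave recombination well short of saturation, so one leaked or misplaced dose makes a large difference. I would consider these causes in order:

1. Delivery varied. Tamoxifen dissolves slowly, and oil can leak out or end up under the skin or in the gut. Dissolve it at 20 mg/mL in corn oil at 37°C, protected from light, and check for crystals. Inject slowly and pause before withdrawing the needle.

2. The dose was marginal. A fixed volume underdoses heavier mice, often the males. Give 75 to 100 mg/kg on five consecutive days, and wait at least a week before harvesting.

3. The mice differ genetically. Reporter alleles recombine with different efficiencies, two copies give more chances than one, and the various Pax7-CreERT2 lines are not equivalent. Regenotype the highest and lowest animals, then standardize on one driver allele and one reporter genotype.

4. The measurement varies. Inconsistent fixation can weaken the reporter, while a loose flow gate adds other cells to the denominator. Stain sections for both Pax7 and the reporter, and count at least 100 to 200 satellite cells per mouse in the same muscle. Fix before freezing, because soluble reporters wash out of unfixed sections.

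The quickest check is to plot labeling against dose per body weight, sex, tamoxifen batch, injector and genotype. Then recount a second muscle from your best and worst mice. If the difference disappears, suspect processing or counting. If it holds, clustering by litter suggests genetics, while scatter among matched littermates suggests delivery.

Try the five-day course in four mice before the next cohort. With an efficient driver and a sensitive reporter, expect more than 80 to 90% labeling. If it stays erratic, switch to oral gavage. Mice that are still alive and uninjured can be redosed, provided the labeling date isn't critical.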